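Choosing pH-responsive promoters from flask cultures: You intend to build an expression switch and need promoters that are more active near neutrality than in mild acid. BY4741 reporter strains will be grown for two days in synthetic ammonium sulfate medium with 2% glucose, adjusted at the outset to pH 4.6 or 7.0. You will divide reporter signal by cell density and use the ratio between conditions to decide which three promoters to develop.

A hasty ranking would discard good promoters, because both sets of flasks turn acidic and the intended contrast shrinks. Ordinary ammonium medium reaches about pH 3.5 within two days.

Heavy buffering can spoil the ranking in another way. At pH 7, as little as 35 mM citrate-phosphate causes a long lag, so you could select promoters that respond to growth stage. Unbuffered urea-only medium also delays growth badly.

To correct the problem, give both conditions 2.5 g/L ammonium sulfate plus 2.5 g/L urea. Keep the glucose and drop-out supplement, and use 1.7 g/L nitrogen base free of amino acids and ammonium sulfate. For the acidic flasks, add 9.4 mM Na₂HPO₄ and 5.3 mM citric acid. For the neutral ones, add 16.5 mM and 1.8 mM respectively. Adjust with either component and sterilize by filtration to protect the urea.

Growth stays normal. The acidic cultures should lose a tenth or two and the neutral cultures up to half a unit, leaving them well separated. Record each harvest pH, and choose your three promoters from ratios obtained in these media.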